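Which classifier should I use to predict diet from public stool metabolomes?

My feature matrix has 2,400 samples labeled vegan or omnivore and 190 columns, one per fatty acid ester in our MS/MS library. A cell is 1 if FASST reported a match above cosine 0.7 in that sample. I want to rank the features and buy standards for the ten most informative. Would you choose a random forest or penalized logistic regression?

Those ones arise when FASST matches reduced versions of spectra, potentially missing peaks that contradict the assignment. Most might not hold up, and either classifier could then rank spurious features.

Rebuild the matrix first. Download every hit's unfiltered scan, excluding irretrievable hits, and pair its peaks one-to-one with your reference within 0.02 Da. Using identically scaled intensities, compute Σ(aᵢbᵢ)/√(Σa² × Σb²), with matched peaks above the line and every peak below. Enter 1 only for scores exceeding 0.7 with three or more shared ions. Check how much each column shrinks, then try penalized regression.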